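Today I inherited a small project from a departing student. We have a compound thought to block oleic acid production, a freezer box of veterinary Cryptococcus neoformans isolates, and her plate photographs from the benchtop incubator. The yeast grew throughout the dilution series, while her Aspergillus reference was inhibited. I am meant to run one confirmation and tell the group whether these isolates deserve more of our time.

I should run the confirmation in two atmospheres, room air and 5% CO2. Simply repeating her setup could reproduce a false negative, because this sort of inhibitor may stop Cryptococcus only when CO2 is near tissue levels. Membrane remodeling might be why, though that is unproven and the direct evidence rests on one compound.

I will borrow a CO2 incubator approved for fungi and turn it down to 35°C to match ours. Each isolate gets twin plates of plain RPMI-MOPS, filled from the same suspension at 1,000 cells/mL and 200 µL per well. At 72 hours I will find the lowest concentration that leaves a clear well. That reading counts only if the pH has held and untreated wells on that plate have grown properly.

Then I will divide the air endpoint by the CO2 endpoint, looking for at least fourfold on repeat runs. Growth throughout the air plate gives me only a minimum ratio. Potency near her Aspergillus result earns further work, while failure in both incubators lets me shelve the isolates.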